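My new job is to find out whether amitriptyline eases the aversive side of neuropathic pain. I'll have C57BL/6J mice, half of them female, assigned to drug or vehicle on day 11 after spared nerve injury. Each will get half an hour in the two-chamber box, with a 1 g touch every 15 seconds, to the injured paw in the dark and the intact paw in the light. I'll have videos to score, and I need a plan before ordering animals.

My main risk is averaging too soon. In this setup, vehicle males drift increasingly into the light, while females can show no detectable drift. Totals could hide that, and a combined mean could make a useful drug look feeble.

I'll therefore begin with the vehicle animals. I'll draw each mouse's percent time in light over six five-minute bins, with the sexes in separate panels, and look at where they begin. Each mouse's shift is its last bin minus its first. Only if a sex's mean shift has a confidence interval above zero will I estimate amitriptyline minus vehicle in that sex, again with an interval.

I expect about 15 points from vehicle males. Even losing half of that could go unnoticed in small groups, so pilot variability will set my order. For the sex comparison itself, I'll test sex by bin in a repeated-measures mixed model, since two endpoints can miss a difference.

None of this tells me why a curve moves. Males might merely habituate, and females might explore early enough to disguise avoidance. I need injured mice of each sex that go unstimulated. If stimulated mice shift clearly further, I have support for avoidance and will measure shifts against those controls from then on. If they don't, I'll first try a 4 g filament every 10 seconds, with prior training of two five-minute confinements in each chamber.

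Is that sure to work? No. It works in females with inflammatory pain, but it isn't established after nerve injury, and 4 g may hurt the intact paw too. I'd have to repeat the unstimulated comparison to find out. Nor is my shift score a proven improvement as a measure of aversion. It is simply a workable analysis.

I'll combine the sexes only if both avoid stimulation relative to controls and look alike in starting preference, shift and drug response. Otherwise, I'll keep them apart, test amitriptyline where the vehicle curve rises, and show the remaining data as inconclusive.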